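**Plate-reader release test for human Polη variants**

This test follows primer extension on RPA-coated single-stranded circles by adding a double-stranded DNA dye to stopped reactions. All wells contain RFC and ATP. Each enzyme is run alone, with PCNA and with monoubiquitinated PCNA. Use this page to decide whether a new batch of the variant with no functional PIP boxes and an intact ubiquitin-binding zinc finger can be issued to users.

Most people would first look for unchanged fluorescence, or some recovery with ubiquitin. That rejects good batches.

1. Verify normal activity without PCNA, because that well reports catalysis.
2. Confirm wild-type stimulation, which demonstrates loading.
3. Subtract background and divide each clamp signal by the variant's no-PCNA signal.
4. Release the batch when both quotients are below one. Loaded clamps seem to block primer access, and the zinc finger cannot compensate without a PIP box.
5. Set tolerances from known good batches, since the available evidence is slight and gel-based.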